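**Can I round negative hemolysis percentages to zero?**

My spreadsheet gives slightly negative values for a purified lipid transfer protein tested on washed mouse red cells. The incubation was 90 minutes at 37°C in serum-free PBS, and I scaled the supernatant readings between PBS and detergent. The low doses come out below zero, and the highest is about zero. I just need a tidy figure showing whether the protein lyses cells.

**Accepted answer**

Keep those values, because they suggest that your protein is preventing lysis that occurs in PBS alone. Washed erythrocytes can be fragile without protein in the medium, so you may be subtracting more background than your sample wells contain. The return to zero at the top dose could even be the onset of activity.

You need a new plate to find out. Make a dilution series of bovine serum albumin (BSA) that mirrors your protein's buffer and molar concentrations, adding a series matched by mass if the sizes are very different. Run both proteins beside PBS and detergent, and include a time-zero reading.

At each dose, take the test absorbance T, the corresponding BSA absorbance B and the detergent absorbance D. Plot 100 × (T − B) / (D − B), and display PBS separately. PBS reading above BSA tells you that the original zero was unsuitable.

If a modest upward trend emerges, verify it against an inactive mutant or another inert protein. Weaker protection than albumin can also produce a small positive value.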